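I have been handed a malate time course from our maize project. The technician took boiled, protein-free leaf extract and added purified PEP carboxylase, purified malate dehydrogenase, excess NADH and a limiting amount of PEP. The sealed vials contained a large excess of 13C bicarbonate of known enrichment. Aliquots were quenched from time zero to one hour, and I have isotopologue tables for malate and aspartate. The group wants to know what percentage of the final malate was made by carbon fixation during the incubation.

My first thought is to read the answer from the plateau. Before I do, I should consider whether anything else could have put label into malate.

In a living C4 leaf, it could. Photosynthetic malate labels in seconds, but other malate probably labels over minutes, which makes the plateau an upper bound on the cycle's pool. There I would regress unlabelled malate (m0, %) on aspartate m0 (%) across individual samples from the first 20 s and subtract the intercept from 100. Experience is mixed between labs, so I would compare both estimates to see whether the gap mattered.

This extract, though, was boiled and freed of protein. There are no compartments exchanging slowly and no leaf enzymes feeding a second pool. The original malate simply dilutes the product of the added enzymes. Nor is there an aminotransferase to label aspartate, so it could not act as a clock. The ordinary endpoint calculation is right.

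First, I will correct the distributions for natural isotope abundance and confirm that the zero-time malate comes out essentially unlabelled.

Second, I will check that both malate m0 and total malate have stopped changing in the last aliquots, as they should once PEP is used up.

Third, I will calculate 100 minus plateau m0 for each vial. Dividing by the fractional 13C enrichment of the bicarbonate accounts for new molecules that happened to receive carbon-12. That gives the percentage made during the incubation.

Fourth, I will convert the percentage to an amount using final total malate. It should agree with the rise in total malate and should not exceed the PEP available. If it falls short of that rise, I will look for dilution by unlabelled bicarbonate.

Finally, I will send the group the mean across vials with its confidence interval.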